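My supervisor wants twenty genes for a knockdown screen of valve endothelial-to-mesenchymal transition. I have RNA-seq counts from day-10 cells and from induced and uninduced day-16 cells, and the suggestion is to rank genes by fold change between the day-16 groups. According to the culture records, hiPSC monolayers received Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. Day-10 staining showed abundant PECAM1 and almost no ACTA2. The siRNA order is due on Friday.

I should hold the order until I know that the uninduced day-16 samples are still endothelial. This differentiation can produce cells that stain beautifully and then slide toward mesenchyme on their own. Genes driving the transition would then rise in both groups and fall off my shortlist.

I will cluster all three sample sets. Usable controls belong with day 10, retaining PECAM1 and NFATC1 without much gain in COL1A1, POSTN, CDH2 or TWIST1. If they lie nearer the induced samples, I will request new cultures.

Those should use the same progenitors, specified from day 4 in E6 with 100 ng/mL VEGF and no BMP4, TGFβ1 or FGF2. Controls stay on that medium until day 16, while induced wells exchange VEGF for 100 ng/mL FGF2 plus 50 ng/mL TGFβ1 at day 10.

Labs disagree about stability and how soon it fails, so the replacements must pass the same clustering and an endpoint stain. Even then, my genes are only candidates, since bulk counts cannot separate conversion from overgrowth by other cells.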